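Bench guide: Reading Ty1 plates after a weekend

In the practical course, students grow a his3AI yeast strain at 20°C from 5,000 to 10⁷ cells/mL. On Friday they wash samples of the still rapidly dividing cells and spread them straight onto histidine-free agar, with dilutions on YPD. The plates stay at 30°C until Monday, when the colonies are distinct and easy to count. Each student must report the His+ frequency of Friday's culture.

Use the ordinary ratio of counts. His+ frequencies become misleading when a culture enters stationary phase or regrows as a mixed population before selection, even at 30°C. These cells went directly from exponential growth onto agar. All their weekend divisions took place within separate colonies, making the colonies larger without changing their number.

1. Count the colonies on histidine-free agar, because each represents one His+ colony-forming unit from the plated sample.
2. Count a YPD plate bearing roughly 30 to 300 colonies, since that range limits both sampling noise and crowding.
3. Divide each count by the volume of original culture that the plate received, allowing for dilution or concentration. This puts both counts on a per-milliliter basis.
4. Divide the His+ value by the viable value to obtain the frequency. Apply no correction for the weekend, because there was no outgrowth between harvest and selection.
5. Record the frequency with the exponential harvest and the roughly eleven doublings at 20°C, so that others can compare it with cultures grown the same way.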